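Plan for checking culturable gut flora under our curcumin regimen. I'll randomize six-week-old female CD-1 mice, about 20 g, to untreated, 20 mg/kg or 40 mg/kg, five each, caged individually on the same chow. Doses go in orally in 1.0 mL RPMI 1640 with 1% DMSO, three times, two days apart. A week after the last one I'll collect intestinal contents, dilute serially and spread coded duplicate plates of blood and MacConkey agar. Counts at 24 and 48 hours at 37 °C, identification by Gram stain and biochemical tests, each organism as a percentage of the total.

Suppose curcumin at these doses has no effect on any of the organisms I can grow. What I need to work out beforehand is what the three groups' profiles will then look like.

If curcumin does nothing, I'm left with one systematic difference: two groups receive gavage and vehicle, while the third receives neither. Could that alter the flora a week later? Each dose contains roughly 2 mg of glucose, small amounts of amino acids and 10 μL of DMSO. These are readily absorbed and small beside several grams of chow a day. Any brief flushing or nutrient effect would have to persist through many gut transits in an established community, which seems unlikely at a size these plates could resolve.

The volume bothers me more. Giving 1.0 mL to a 20 g mouse is 50 mL/kg, about five times the usual amount and beyond comfortable stomach capacity. It risks distension, reflux and aspiration. An injured mouse that stops eating could have altered flora or be lost altogether, though I wouldn't expect a consistent lasting shift in mice that recover promptly.

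So I expect three broadly overlapping profiles with no dose trend, probably featuring lactobacilli, enterococci and variable coliforms. Individual percentages may differ considerably, since one organism's rise lowers every other share. Before starting, I would cut the volume to 0.2 mL or less for the animals' sake, checking that the curcumin stays evenly suspended, and give controls the same vehicle. Under the original plan, a similar shift in both dosed groups would be the less likely outcome, but it couldn't be credited to curcumin.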